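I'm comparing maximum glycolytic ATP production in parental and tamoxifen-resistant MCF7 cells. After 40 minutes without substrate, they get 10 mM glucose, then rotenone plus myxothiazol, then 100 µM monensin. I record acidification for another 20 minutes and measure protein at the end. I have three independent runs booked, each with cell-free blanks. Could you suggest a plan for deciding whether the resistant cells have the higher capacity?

Put sugar-free wells for both lines on every plate, some with just glutamine and some with just pyruvate. Give them the same 40-minute starvation, drugs and reading window. They ought to show no glycolytic capacity, but allow for an apparent value near a sixth of the glucose result. Neither blanks nor a CO₂ correction will remove it. Little is known about how it varies, so it could contribute to a difference between your lines.

Take the readings after monensin, remove the blank, and divide by the appropriate buffering power and by protein. At one ATP per proton, this gives G for glucose and B for each control. Tabulate G, B and B/G by line.

Now compare the lines twice, using G and then each run's G − B. If the resistant cells lead both times, your conclusion is robust to this background. Otherwise, leave it unresolved, since B may not carry over to glucose wells. You can investigate by measuring lactate in the glucose and glutamine wells over those 20 minutes. Surplus acid near B with glucose would favor subtraction.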